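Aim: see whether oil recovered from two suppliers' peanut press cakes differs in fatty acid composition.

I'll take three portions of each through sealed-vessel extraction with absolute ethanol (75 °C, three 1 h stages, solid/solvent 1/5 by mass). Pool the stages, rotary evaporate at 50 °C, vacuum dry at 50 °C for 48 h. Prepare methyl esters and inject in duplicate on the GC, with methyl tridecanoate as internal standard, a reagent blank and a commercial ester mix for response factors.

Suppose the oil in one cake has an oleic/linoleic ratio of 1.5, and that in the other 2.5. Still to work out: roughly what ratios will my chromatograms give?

To shift these ratios, a step has to favour oleate over linoleate or the reverse, since losing both equally changes nothing.

Selective extraction would matter most if the ethanol ran out of capacity. As a rough estimate, 10 g of press cake holds 1–2 g of oil and meets 50 g of ethanol at each stage. That is only about 2–4% oil even in the first stage, comfortably within what absolute ethanol dissolves at 75 °C. Cake moisture lowers the solubility, but you have two more portions of fresh solvent. Both acids also occur largely in the same mixed triglycerides, so incomplete recovery would barely separate them. Coextracted phospholipids have a somewhat different profile, but probably supply only a few percent of the fatty acids. Oil may separate on cooling, so evaporate the whole pool and rinse the vessels.

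Oxidation could be selective, because linoleate reacts much faster than oleate. Losing 10% of the linoleate alone would raise your ratios to about 1.67 and 2.78, and turning 1.5 into 2.5 would take a 40% loss in just one cake. Three hours sealed at 75 °C is short beside peanut oil's usual induction period, roughly days at that temperature. The drying is longer, but cooler and with little oxygen, so I would expect losses of around a percent or less.

Your chromatograms should give oleic/linoleic ratios of about 1.5 and 2.5, probably within roughly 0.1. The two esters form with similar efficiency, resolve on a standard polar column and have nearly equal flame ionisation responses, with your ester mix correcting the remainder. The internal standard cancels from the ratio, and the suppliers should be clearly distinguishable with the plan as written.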